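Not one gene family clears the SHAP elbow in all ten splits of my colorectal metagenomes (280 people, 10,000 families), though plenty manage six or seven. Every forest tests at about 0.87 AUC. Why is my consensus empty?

Most likely, your SHAP rankings shift between splits. Correlated families substitute for each other, so AUC stays steady. Requiring ten out of ten then empties the list: a family with an independent 70% chance per split passes only 3% of the time.

1. Average Gini importance (`feature_importances_`) over about 20 differently seeded forests per split, then cut at the elbow. This can select more reproducibly than SHAP, though not on every dataset, so compare selection frequencies on identical splits. Stable families still need independent validation.

2. Cluster families at a Spearman correlation above about 0.8, and count a cluster whenever any member is selected. If clusters reach nine or ten splits, substitution explains it, and you can report those.

3. Compare list lengths across splits. If they vary severalfold, the elbow is unstable too. Use a fixed top 100 only as a diagnostic, since suitable sizes vary widely.

4. If consensus stays empty, run 50 splits and keep whatever appears in at least 60%, reporting the frequencies.

For a fuller list for pathway analysis, use Boruta or covariate-adjusted differential abundance.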